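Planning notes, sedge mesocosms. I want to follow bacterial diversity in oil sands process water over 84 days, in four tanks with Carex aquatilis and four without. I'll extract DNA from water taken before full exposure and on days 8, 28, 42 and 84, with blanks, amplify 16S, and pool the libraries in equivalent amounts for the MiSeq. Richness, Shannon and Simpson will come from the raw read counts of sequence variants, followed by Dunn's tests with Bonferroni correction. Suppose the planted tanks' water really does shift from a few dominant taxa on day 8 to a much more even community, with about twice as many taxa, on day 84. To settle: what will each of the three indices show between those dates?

What do these indices respond to? Richness counts every variant detected, however rare. Shannon reflects both the number and the evenness of variants, while Simpson mostly reflects the commonest ones.

That makes me wonder about raw counts, since a deeper library reveals more rare variants. If the community never changed and day 84 were simply sequenced more deeply, I would see somewhat higher richness but almost unchanged Shannon and Simpson. Could depth instead hide a real doubling? The day 84 libraries would have to be much shallower, missing about half the taxa that comparable coverage would reveal. With equivalent pooling, I expect roughly tens of thousands of reads each, varying perhaps twofold or threefold without tracking date. Richness usually climbs slowly at that depth, so this is unlikely to erase the difference, and read totals and rarefaction curves would expose an exception.

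So I expect all three to show greater diversity on day 84. Observed richness should roughly double, though the exact ratio depends on coverage of rare taxa. Shannon should rise by about 0.7 natural-log units for the doubling, plus more for the improved evenness. Simpson should rise towards one if expressed as 1 − D, or fall if expressed as dominance, D.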